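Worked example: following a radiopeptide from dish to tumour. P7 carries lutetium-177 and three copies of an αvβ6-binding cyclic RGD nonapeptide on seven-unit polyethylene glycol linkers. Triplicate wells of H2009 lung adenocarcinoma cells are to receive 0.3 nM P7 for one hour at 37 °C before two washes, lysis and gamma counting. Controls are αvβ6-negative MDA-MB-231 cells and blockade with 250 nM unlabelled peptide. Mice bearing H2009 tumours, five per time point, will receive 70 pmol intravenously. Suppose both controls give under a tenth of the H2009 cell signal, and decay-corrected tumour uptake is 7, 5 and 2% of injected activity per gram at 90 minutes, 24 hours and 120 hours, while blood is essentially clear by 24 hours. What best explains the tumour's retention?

The time course first has to be separated from simple delivery. Blood is essentially clear by 24 hours, yet the tumour still holds about 70% of its 90-minute concentration. Circulating tracer cannot account for that, and a peptide this small should largely wash out of the interstitium within hours unless something holds it. The later fall from 5 to 2% per gram over 96 hours corresponds to a biological half-life of roughly three days, with physical decay already removed.

An RGD ligand might be held by related integrins, such as αvβ3, αvβ5 or α5β1. Blockade alone would not exclude this, because unlabelled peptide would compete at those receptors too. However, MDA-MB-231 cells carry other RGD-binding integrins and give under a tenth of the signal. Cross-reactivity would have to be far greater in the tumour than in these cells to dominate. A contribution from mouse vessels or a receptor poorly represented in the control line is possible, but probably minor.

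A second question is whether the activity remains on the surface or enters the cells. Two washes followed by lysis count both pools, so the dish experiment shows specific association without measuring internalisation. Three binding units favour slow dissociation and rebinding, which can explain early retention. Over days, however, surface residence is less plausible, because αvβ6 is endocytosed on a scale of minutes to hours. Once inside, chelated lutetium and its polar metabolites cross membranes poorly, even after the peptide is degraded.

The best explanation is therefore avid, multivalent binding to αvβ6, followed by internalisation and intracellular trapping of the radiometal label, with slow loss thereafter. The late counts need not represent intact P7. An acid wash in the cell assay would quantify the internalised share, and a blocked mouse group would confirm receptor dependence in vivo.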